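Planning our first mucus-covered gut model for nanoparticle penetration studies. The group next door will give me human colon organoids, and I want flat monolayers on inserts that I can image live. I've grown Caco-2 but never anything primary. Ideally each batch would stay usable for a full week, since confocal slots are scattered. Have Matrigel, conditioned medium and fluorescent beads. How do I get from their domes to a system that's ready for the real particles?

I'd expand the organoids, seed them densely on inserts, then differentiate at an air-liquid interface to accumulate mucus. Allow four to six weeks.

1. Expand in Matrigel with Wnt, R-spondin and Noggin medium, splitting about 1:3 weekly. Borrow your neighbors' full recipe and freeze stocks.
2. Coat clear 6.5 mm, 0.4 µm PET inserts with 1:40 Matrigel for an hour at 37°C.
3. Digest with TrypLE for 5 to 10 minutes, leaving small clusters, since these cells tolerate dissociation worse than Caco-2. Seed about 200,000 cells per insert, with 10 µM Y-27632 for 48 hours.
4. At confluence, usually within a week, remove apical medium and reduce conditioned medium. Complete withdrawal shortens survival, so pilot a few concentrations, following TEER and mucus for two weeks.
5. Add 1 µm beads and a live cell stain. A reproducible bead-free gap above an intact monolayer means you're ready. Use small volumes, and never aspirate the mucus.

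Seed inserts twice weekly until you know they last seven days. If mucus stays thin, try basolateral VIP to drive fluid secretion and hydrate it. Caco-2/HT29-MTX is a sturdier fallback, with less realistic mucus.

Check working distance on an empty insert now, because you may need a long-distance objective or cells grown on the underside.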